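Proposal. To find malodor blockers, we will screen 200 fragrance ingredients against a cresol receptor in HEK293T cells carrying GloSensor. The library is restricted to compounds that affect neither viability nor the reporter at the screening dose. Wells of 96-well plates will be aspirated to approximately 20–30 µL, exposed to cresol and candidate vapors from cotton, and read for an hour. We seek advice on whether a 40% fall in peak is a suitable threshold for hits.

Review. Toxic compounds are the customary source of false blockers, but the library's selection already deals with them.

My concern is that the screen scores a loss of signal while leaving the cells a small and variable amount of fluid. Where the route to a detector is also its life support, trimming that route can depress the output, and uneven trimming will depress it unevenly.

In this design, a well aspirated slightly harder than its controls could pass for one containing an antagonist. The controls would also be weak and scattered, obscuring real inhibition. No threshold can be justified on that footing.

Although diffusion argues for shallow wells, the vapor response at 20 µL is only around a third of that at 50 µL. Dehydration, osmotic stress and substrate removal are plausible but unproven explanations. Please replace the approximate aspiration with a measured 50 µL of loading medium in every well, left in place for the reading. Then run plates with cresol alone and unstimulated controls at that volume, and adopt the 40% threshold only if it lies well outside their scatter.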